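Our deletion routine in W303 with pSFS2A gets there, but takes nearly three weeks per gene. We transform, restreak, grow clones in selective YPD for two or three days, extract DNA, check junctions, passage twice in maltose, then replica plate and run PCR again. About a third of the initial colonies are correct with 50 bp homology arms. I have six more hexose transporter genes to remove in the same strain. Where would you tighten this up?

The biggest saving is to stop recycling the marker after every gene. With six to go, I'd switch to a Cas9 plasmid and delete two genes per round, using repair fragments that join 50 to 60 bp from either side of each ORF. Allow seven to ten days per round, alternating plasmid markers. HXT genes are very similar, so check guides, arms and primers against the paralogues in W303.

If you'd rather keep pSFS2A, about ten to twelve days per gene is realistic:

- Drop the two or three days in selective broth. W303 carrying this cassette grows poorly in liquid nourseothricin, probably because the leaky MAL2 promoter lets FLP keep excising the marker. Keep clones on YPD agar with 10 or 75 µg/mL, choosing a level that stops the parent, and scrape a patch when you need cells.
- Screen 8 to 12 colonies by junction colony PCR as you restreak them, dropping the DNA extraction. Heating a speck of cells in 20 mM NaOH at 95 °C for ten minutes gives adequate template.
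- Keep the 50 bp arms, since one correct colony in three is plenty.
- Give two positive clones a single overnight in YP with 2% maltose, without drug, then plate for single colonies on YPD.
- Patch about 24 colonies with and without nourseothricin and run the excision PCR that day. Start overnight cultures at the same time, so a confirmed sensitive clone is ready to transform next morning.

Check the excised fraction before dropping the second passage for good. W303 generally uses maltose poorly, so induction may be your bottleneck. If it is, use kanMX, hphMX and your available auxotrophic markers in succession, choosing loxP-flanked versions if you need to remove them together at the end.

Each flip also leaves an FRT site, and repeated FLP expression can recombine these scars, particularly within the HXT3/6/7 and HXT5/1/4 clusters. The same applies to loxP. If your targets are neighbours, remove them as one block after checking what lies between them. Recheck all earlier junctions in the final strain, and freeze each intermediate.

If you're removing most of HXT1 through HXT7, expect poor growth on glucose, and have glycerol plus ethanol plates ready for the late rounds.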